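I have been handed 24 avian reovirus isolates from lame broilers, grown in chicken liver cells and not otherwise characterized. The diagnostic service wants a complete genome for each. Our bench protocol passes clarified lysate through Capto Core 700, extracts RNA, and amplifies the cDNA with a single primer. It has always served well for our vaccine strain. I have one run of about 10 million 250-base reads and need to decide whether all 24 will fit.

Most reads from field isolates prepared this way come from the chicken cells, and typically only 1–5% are viral. The resin traps molecules below about 700 kDa, so large host RNA probably travels with the virions, and the amplification is not selective enough to compensate. Our culture-adapted strain can hide this, perhaps through higher titer, so I won't plan from it.

The change that matters is removing host rRNA before reverse transcription, which usually lifts the viral share above half. Benzonase would add little beyond that. My steps are these.

1. I will treat each clarified lysate with two rounds of resin and extract RNA from the unbound fraction.
2. I will hybridize DNA probes covering chicken 18S, 28S and mitochondrial RNAs, digest with RNase H, remove the probes with DNase I, and clean up with beads.
3. I will then make cDNA, run the reovirus-targeted single-primer amplification, and prepare libraries.

A mean depth of 200× should give about 30× on every segment, so I need:

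Raw reads per isolate = 200 × 23,500 / (usable read length × fraction passing filters × viral fraction).

With two-thirds passing, an undepleted isolate at 2% needs about 1.4 million reads, and my run would hold only seven. After depletion I could assume 50% for plaque-purified isolates, but 10% is safer for mine. That means 280,000 reads each, or about 6.8 million altogether, leaving room for uneven pooling. The evidence for these shares is thin and isolates vary widely, so I will first map a small pilot to chicken and virus and adjust the pool.

Afterward I will remove host reads, assemble de novo, and look for ten segments totaling about 23.5 kb. I will inspect each segment's coverage, since a high mean can conceal missing segments. An oversized assembly with divergent, well-covered copies of the same segments would suggest mixed strains, which may need plaque purification or deeper sequencing.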